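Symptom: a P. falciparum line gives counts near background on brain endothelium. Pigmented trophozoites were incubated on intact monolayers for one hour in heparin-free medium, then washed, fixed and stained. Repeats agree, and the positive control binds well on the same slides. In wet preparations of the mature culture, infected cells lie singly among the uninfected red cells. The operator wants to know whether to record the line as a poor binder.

Adhesion counts reflect binding ability only if infected cells can touch the monolayer. In rosetting lines, attached red cells probably prevent that contact, and purified mature stages aggregate with each other. Such lines call for unpurified rings, overnight coculture and a gravity wash with the slide inverted. That remedy has a mixed record across laboratories and should be checked against the short assay wherever it is adopted.

Here, the mature infected cells lie singly. This line does not rosette, so its surface was exposed throughout the hour, and there is no reason to expect a ring-stage start to help. The positive control also shows that the monolayer and wash can support binding.

Keep the standard assay. Count at least ten fields chosen in advance, divide the total bound infected cells by the total area in mm², and compare with a nonbinding control washed identically. If the values remain similar, record little or no adhesion to this endothelium under static conditions. The line may still bind other cell types.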